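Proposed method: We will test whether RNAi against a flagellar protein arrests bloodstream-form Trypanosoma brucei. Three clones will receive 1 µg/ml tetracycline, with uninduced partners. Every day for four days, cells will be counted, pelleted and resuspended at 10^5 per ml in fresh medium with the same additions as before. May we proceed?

Comments: Overgrowth often spoils such curves, but daily reseeding prevents it. A heavy dose followed by medium changes also suggests carryover, in which remnants of an agent keep acting after its supposed withdrawal. In recovery experiments this could prolong knockdown and hide reversibility, which is why they use doxycycline titrated to the lowest fully arresting dose, starting near 300 pg/ml.

That problem requires a withdrawal, and you have none, since each change restores the tetracycline. Continuous knockdown needs no minimum dose, so proceed.

1. Induce with 1 µg/ml tetracycline.
2. Count and reseed daily, renewing it each time.
3. Compare each clone's cumulative growth with that of its uninduced partner.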